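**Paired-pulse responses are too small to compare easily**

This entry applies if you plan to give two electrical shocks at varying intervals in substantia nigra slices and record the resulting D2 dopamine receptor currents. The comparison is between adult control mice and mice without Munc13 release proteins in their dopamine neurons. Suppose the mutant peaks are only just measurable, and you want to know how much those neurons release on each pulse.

Most people would first average more sweeps and normalize to controls. That reduces noise but says nothing about what produces the peaks. With five-pulse trains in nigral slices from these mutants, the α2 adrenergic agonist UK14,304 reversibly eliminates around half the current, compared with around a sixth in controls. Recruitment of norepinephrine axons is the favored explanation, although direct inhibition of dopamine neurons remains possible.

The effect isn't established for paired shocks. If it carries over, much of each mutant peak could reflect something other than the release you mean to study. Check several cells of each genotype, allowing about 16 additional minutes per cell.

1. Hold the dopamine neuron at −55 mV with AMPA, NMDA, GABA-A and GABA-B receptors blocked.
2. Choose one pulse interval and deliver your pair once a minute. Average three stable responses. The reference stimulus is five pulses at 40 Hz and 250 µA, but you need to test the stimulus you will interpret.
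3. Wash in 1 µM UK14,304 for eight minutes, and average three steady responses.
4. Replace it with the α2 antagonist idazoxan at 1 µM for eight minutes, and average three again.

When neither peak falls, continue with the ordinary comparison. When a fall persists in idazoxan, suspect deterioration and run a vehicle control. When the fall reverses, list baseline and drug-resistant amplitudes for each pulse, and label the difference α2-sensitive.

For a reversible fall, the first summary worth trying is 100 × mean mutant amplitude / mean control amplitude in UK14,304. Compute mouse averages first and bootstrap mice for confidence intervals. It has no proven advantage as a measure of dopamine neuron release, so display the ordinary ratio too.

Attribute the lost current to norepinephrine axons only if removing them abolishes the drug effect, or at least if currents evoked selectively from dopamine neurons are spared. Run the drug sequence in both genotypes before collecting the full interval series.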